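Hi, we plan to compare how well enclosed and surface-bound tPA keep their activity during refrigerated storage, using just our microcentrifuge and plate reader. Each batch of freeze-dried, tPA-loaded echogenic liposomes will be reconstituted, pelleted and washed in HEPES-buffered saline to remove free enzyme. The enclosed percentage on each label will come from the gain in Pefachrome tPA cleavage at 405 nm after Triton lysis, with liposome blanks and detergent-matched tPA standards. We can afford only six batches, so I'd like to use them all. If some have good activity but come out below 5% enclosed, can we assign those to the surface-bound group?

Let's start with what the Triton gain measures: activity that the substrate could not reach until we dissolved the membrane. Our liposome blanks cover the loss of turbidity, our matched standards cover detergent effects on tPA, and washing removes free enzyme. So good activity with little gain tells us that the enzyme travels with the liposomes and is already accessible.

To get from accessible to surface-bound, we need the membrane to exclude the substrate. But Pefachrome is a small peptide of well under 1 kDa, while tPA is around 65 kDa. A bilayer with small defects could admit one and retain the other. Such a batch would keep its enzyme through every wash, cleave substrate well and gain almost nothing on lysis, even with most of its tPA inside.

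Would we expect that here? An intact bilayer should largely exclude a charged peptide, and membranes can reseal on rehydration. However, freeze-drying disrupts bilayers, and echogenic preparations generally rely on that disruption to trap air. Results from different labs disagree on whether enclosed tPA can cleave substrate before lysis, and we don't know how completely our liposomes reseal. And if all six batches are loaded the same way, variable leakiness explains a low reading at least as readily as the enzyme ending up somewhere different. We could then be comparing leaky with sealed liposomes and reporting the result as an effect of location. Repeating the Triton assay would only reproduce the mistake.

We can still use all six batches if we set location by preparation. Splitting each lipid batch before loading lets us load one half as usual and freeze-dry the other empty, adding tPA only after reconstitution and then washing. Defects that pass only small molecules would leave that enzyme outside, and we gain a paired comparison.

So we shouldn't assign the batches below 5% to the surface-bound group, because the risk of misclassification is too high. We'll make that group by external adsorption, confirm that it retains measurable activity after washing, and keep any low-gain loaded halves in the study labelled as location unresolved.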